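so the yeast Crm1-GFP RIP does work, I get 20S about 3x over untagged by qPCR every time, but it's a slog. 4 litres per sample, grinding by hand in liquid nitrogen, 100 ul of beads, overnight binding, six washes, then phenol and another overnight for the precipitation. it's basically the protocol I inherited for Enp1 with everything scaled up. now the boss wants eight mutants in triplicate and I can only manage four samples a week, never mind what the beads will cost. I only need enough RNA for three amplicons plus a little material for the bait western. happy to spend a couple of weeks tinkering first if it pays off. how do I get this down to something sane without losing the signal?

Change the buffer first. Tris/acetate/magnesium/Triton buffers suit Enp1 but can lose Crm1's pre-ribosomes. Try 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate with NP-40 Alternative. Swapping detergent alone may not suffice.

Then aim for 500 ml of culture, 25 µl of beads and a one-day prep.

- Harvest at OD600 around 0.8 after five minutes on ice with 0.1 mg/ml cycloheximide, and freeze pellets ahead.
- Bead-beat eight together, about five 30 second bursts with rests on ice, in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide.
- Mix 15 A260 units of cleared extract in 250 µl with 500 µl of phosphate buffer, with RNase and protease inhibitors and 0.2% final NP-40.
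- Bind to magnetic GFP nanobody beads for two hours at 4°C, then wash four times in phosphate buffer with 0.2% NP-40, changing tubes for the last.
- Keep 10% for the western. Put TRIzol on the rest and use a low-volume column with DNase.

The gain is uncertain, so spend week one comparing buffers on one split extract, then titrating input and beads down. In week two, test bead-beating against grinding. Include untagged controls, and choose the smallest scale that keeps your enrichment, with Cts below about 30 and well clear of no-RT controls.

If bead-beating loses signal, borrow a cryomill. If enrichment slips regardless, try 2 µM GTP-locked Gsp1 in a magnesium buffer.

Then run each full replicate as one batch with wild type and untagged, normalising to input because the mutants may change 20S levels.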